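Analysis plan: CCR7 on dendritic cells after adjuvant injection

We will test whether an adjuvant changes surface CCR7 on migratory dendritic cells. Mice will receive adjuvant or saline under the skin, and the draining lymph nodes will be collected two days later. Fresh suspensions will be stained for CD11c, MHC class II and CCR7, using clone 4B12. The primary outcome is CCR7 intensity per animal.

The comparison will use paired aliquots stained with and without a brief acid wash. Adjuvant may change chemokine levels in the node, and bound chemokine, especially CCL19, reduces 4B12 binding. Direct staining could therefore score occupied receptors as missing.

Evidence for this masking is limited and varies between laboratories, so we will first check it in dendritic cells. We will load control cells with CCL19 on ice and look for dimming. If binding is unaffected, stripping is unnecessary. Otherwise, we will pilot washes of 15–60 seconds and choose the shortest that restores staining while preserving viability, lineage markers and CCR7 on unloaded cells.

Our starting protocol is as follows.

1. Keep suspensions cold to limit ligand release and receptor recycling.
2. Divide every animal's cells, including saline controls, into acid and mock aliquots, each with a fluorescence-minus-one control.
3. Before adding antibodies, expose the acid aliquot to ice-cold 0.2 M acetic acid with 0.5 M NaCl for the chosen time. Use neutral buffer for the mock.
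4. Immediately add excess cold buffered medium and wash twice.
5. Stain identically with a viability dye included, keeping cells cold if the signal permits.
6. Within matched subsets, calculate background-subtracted median fluorescence, S, and each animal's approximate masked fraction, 1 − S(mock)/S(acid).

We will report both signals and test whether washing changes the adjuvant effect. If the dim group rises to match washed controls, we will report reduced staining consistent with occupancy. If the gap closes because controls fall, we will suspect acid damage. A persistent gap will prompt permeabilized staining and mRNA measurement, since internalization or reduced synthesis can accompany masking. We will also measure nodal CCL19 before naming it as the cause.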